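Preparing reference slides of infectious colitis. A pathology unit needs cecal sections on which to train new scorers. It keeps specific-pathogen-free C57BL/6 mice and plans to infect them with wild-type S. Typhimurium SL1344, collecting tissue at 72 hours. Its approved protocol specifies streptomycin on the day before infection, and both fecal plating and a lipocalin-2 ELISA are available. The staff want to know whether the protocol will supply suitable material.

The standard approach is a single dose of streptomycin, and its weakness is that it can permit dense colonization without prompt inflammation. This matters chiefly for SPI-2-deficient strains, which may leave specific-pathogen-free mice barely inflamed at 24 hours despite functional SPI-1. It can also affect wild-type infections sampled before a full day has passed. In those cases, 20 mg ampicillin by gavage a day ahead is more dependable, if the strain already resists it.

Here the strain is wild type and has three days to act. Both secretion systems are present, and the early lag will have passed well before collection. The unit should keep its protocol.

1. Confirm that the stock grows on streptomycin, as SL1344 normally does, so that residual drug will not suppress it.
2. Assign littermates to infected and mock-infected groups to limit differences in microbiota, and house the groups separately.
3. Give all animals 25 mg streptomycin in sterile water, once, by oral gavage. Identical pretreatment keeps the groups comparable.
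4. Collect feces just before infection. Lipocalin-2 should be low or undetectable, which indicates that the gut is not already inflamed.
5. At 24 hours after the antibiotic, give 5 × 10^7 CFU orally, or buffer alone to controls.
6. Plate feces the following day, expecting roughly 10^9 CFU/g in infected mice.
7. Monitor weight and condition at least daily and observe the approved humane endpoints, because wild-type infection spreads systemically in these mice.
8. At 72 hours, measure lipocalin-2 again, euthanize the animals and fix the ceca. Values should lie well above 200 ng/g.
9. Stain sections with hematoxylin and eosin, and examine them for edema, neutrophil influx, goblet cell loss and epithelial damage.

Because colonies vary, take a few animals through to the endpoint before preparing the whole collection. Record the pretreatment with each slide.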